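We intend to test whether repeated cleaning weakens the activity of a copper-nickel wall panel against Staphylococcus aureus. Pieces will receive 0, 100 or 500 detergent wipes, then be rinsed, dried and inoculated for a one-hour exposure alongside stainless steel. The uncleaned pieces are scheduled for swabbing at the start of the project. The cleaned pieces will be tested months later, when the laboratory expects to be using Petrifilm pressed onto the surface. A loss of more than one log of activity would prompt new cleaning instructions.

Every cleaning level, including the uncleaned baseline, will be sampled by the same method. With at least some S. aureus strains, Petrifilm pressed onto copper-nickel gives higher counts than swabbing, usually by hundreds of times. Switching partway could therefore mimic a loss of two logs or more in a panel that had not changed. Steel controls would not expose the error, as the methods give similar results on steel at high counts. A bridging factor would not repair it either, since the gap on a single product can widen by orders of magnitude within thirty minutes.

1. We will designate pressed Petrifilm as the primary method before testing begins. This choice is for consistency, as it is not known which method better represents the true survivors.

2. We will reserve uncleaned pieces and test them in the same sessions as the cleaned ones.

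3. We will spread 100 µL of inoculum on separate 20 cm² areas, using at least three per cleaning level and per steel control. Dilutions will be chosen to give countable films and will be recorded.

4. We will prepare a duplicate set for swabbing, eluting and plating, to see how much the conclusion depends on sampling. Each area will be sampled once, at sixty minutes.

5. Within each method and session, we will calculate R = mean log10(steel count) − mean log10(panel count), with counts on the same inoculum basis.

6. We will report empty plates as below detection and the affected reductions as lower bounds. Two such bounds will not be taken as evidence of unchanged activity.

7. We will calculate loss = R(uncleaned) − R(cleaned), with a confidence interval across independent sessions, separately for each method. Film and swab values will never be averaged or subtracted from one another to estimate this loss.

The cleaning instructions will be revised if the loss measured entirely by Petrifilm exceeds one log, and the swab result will be reported beside it under its own heading.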